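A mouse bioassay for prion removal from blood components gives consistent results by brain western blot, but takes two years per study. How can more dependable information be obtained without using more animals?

Move most of the comparisons into a seed amplification assay, and keep the mice for confirming the final process. Endpoint dilution RT-QuIC or PMCA on samples taken before and after removal gives a log reduction in days to weeks, so you can afford independent process runs. RT-QuIC is simpler, while PMCA is often better for vCJD and BSE.

Start with three runs, tenfold dilutions and four to eight replicates per dilution. Blood inhibits both assays, so include a capture step, matched negatives and recovery controls in both treated and untreated material. Seeding activity isn't infectivity, so calibrate against archived samples with known bioassay results. Brain spikes can also overstate removal, making endogenously infected blood the better final test.

Get more from each mouse by testing brain and spleen by amplification, blinded, since blots can miss subclinical infection. With intravenous vCJD or BSE blood, both methods may miss disease with PrP deposits only in the spinal cord, or none at all. Add brain and cord histology and PrP immunohistochemistry, including healthy survivors and aged controls. Count specific deposits as infection, and unexplained signs or lesions as suspected disease. If protection shrinks when you include these, blots may be overstating it.

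Analyse infection rates alongside survival times, accounting for intercurrent deaths, and report confidence limits. Put more of the existing animals in the treated group, where the total volume tested limits what you can claim.

I'd begin with stored tissue from your blot-negative mice, including any fixed cord, which could show within weeks whether those consistent results have been missing infections.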